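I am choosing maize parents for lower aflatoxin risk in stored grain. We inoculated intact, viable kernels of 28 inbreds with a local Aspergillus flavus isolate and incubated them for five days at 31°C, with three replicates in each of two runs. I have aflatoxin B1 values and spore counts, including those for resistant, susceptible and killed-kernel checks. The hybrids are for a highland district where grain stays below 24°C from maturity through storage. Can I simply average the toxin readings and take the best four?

A quick average of raw readings would let one or two high flasks decide the order, and it could hide a failed run. Your assay suits the job, but check it and analyse it on a log scale first.

A ranking at 31°C misleads when grain will face hot harvests or stores. A living kernel's resistance can fail at around 35°C while the fungus still makes abundant toxin, so parents for those regions need a second, hotter screen. Your grain stays below 24°C and will never meet that heat. Go ahead with the data you have.

1. Confirm that the resistant and susceptible checks separate in both runs. If they do not at 31°C, find the fault and repeat that run.
2. Confirm that the killed kernels accumulated plenty of toxin. Low values there would suggest that the fungus was suppressed.
3. Take logs of the toxin values and fit inbred as a factor, with run as a block. Rank the means and examine their confidence intervals, because neighbouring ranks may be indistinguishable.
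4. Analyse the spore counts separately. Neither trait reliably predicts the other, so prefer low-toxin lines that also support few spores.
5. Test the leading lines in a separate 31°C assay with a shallow cut over the embryo. An advantage in intact kernels may disappear in damaged grain.
6. Choose four parents with consistently low toxin, using sporulation and the wound response to settle close decisions.

You need not repeat the screen at your storage temperature. In a short assay under such cool conditions, living kernels may all accumulate too little toxin to be told apart. If you later want to claim resistance before harvest, that will take field trials.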